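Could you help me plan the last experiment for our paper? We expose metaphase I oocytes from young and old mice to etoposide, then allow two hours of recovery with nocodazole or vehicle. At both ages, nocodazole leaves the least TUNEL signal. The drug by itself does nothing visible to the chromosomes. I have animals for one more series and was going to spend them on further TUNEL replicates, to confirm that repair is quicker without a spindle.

Spend those animals on comet assays and structural scoring, because your low signal is probably under-detection. Damage and spindle loss together disorganise bivalents during recovery, which likely hides breaks from the TUNEL enzyme. The drug alone would not show this.

At each age, collect undamaged, freshly damaged and recovered oocytes, with and without nocodazole. Split them between comets and TUNEL spreads, and score cruciform shape before intensity. Compare (recovered − undamaged)/(freshly damaged − undamaged) between assays. If tails persist where TUNEL fades, damage remains and the claim of quicker repair must go.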